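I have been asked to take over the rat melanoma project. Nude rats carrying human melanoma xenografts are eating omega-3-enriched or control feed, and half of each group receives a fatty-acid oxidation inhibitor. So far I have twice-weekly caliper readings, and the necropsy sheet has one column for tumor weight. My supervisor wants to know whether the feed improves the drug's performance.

These readings come from closing calipers around a lump or placing it on a balance, so everything inside contributes. In carcinoma xenografts on fish oil, ACOX1 inhibition can clear cancer cells and leave the lump as large as ever, apparently through fluid, necrosis and maybe stroma. I don't know whether that carries over to our rats, so I need to look inside.

The usual cancer-cell stain would be pan-keratin, but melanomas generally lack keratin. I'll substitute a human-specific marker and confirm that it leaves rat tissue unstained.

I'll harvest after equal treatment times and weigh each tumor before and after cutting and draining. Then I'll stain at least three evenly spaced levels, with adjacent H&E. The essential thing is to score complete sections blind, however ragged, since attractive fields favor surviving cancer.

My endpoint will be drained weight times the share of tissue occupied by marker-positive cells with intact nuclei outside necrosis. Necrosis and stroma count as tissue, but holes and skin do not. I'll test the diet-by-drug interaction on the log of that value. If composition proves similar across arms, weight will do.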